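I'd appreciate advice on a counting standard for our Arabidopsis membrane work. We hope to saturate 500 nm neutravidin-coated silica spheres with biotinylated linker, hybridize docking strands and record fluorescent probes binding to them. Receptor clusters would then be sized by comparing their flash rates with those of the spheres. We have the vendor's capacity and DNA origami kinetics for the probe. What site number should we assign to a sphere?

Flashes arise only where probes reach docking strands. On similarly loaded Dynabeads MyOne Streptavidin C1, this readout, DNA-PAINT, finds roughly one site per thousand of nominal capacity. Whether your spheres share that shortfall is unsettled, but if so, using capacity would hugely inflate your receptor counts.

Film whole spheres, merge consecutive detections into events and subtract a noncomplementary control. Simulate binding with your origami rates, varying the site number until the events match. Keep the vendor's number if it agrees. Otherwise, assign your count as origami-equivalent accessible sites and retain that on-rate.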